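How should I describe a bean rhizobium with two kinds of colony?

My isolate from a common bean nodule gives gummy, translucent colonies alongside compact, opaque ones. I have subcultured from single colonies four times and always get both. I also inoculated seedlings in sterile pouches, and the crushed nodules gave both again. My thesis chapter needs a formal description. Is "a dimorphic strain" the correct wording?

Best answer: Most people would streak a few more times and, on seeing the same thing, settle on that wording. But a loop may never separate two tightly associated bacteria. They can land together, probably as a clump, and grow into what looks like a clonal colony. They can share a nodule as well, even when only one nodulates. A mixture could therefore explain everything you have seen.

Work through the following, taking most care over the second step.

1. Compare BOX-PCR patterns from three or more independent cultures. Substantial disagreement hints at a mixture, while a single variable band is weak evidence.
2. Put one colony into buffer with sodium deoxycholate and vortex for five minutes at top speed. Test several dilute concentrations against detergent-free buffer and use one that spares both types. Otherwise you could kill a partner and think you had purified the culture.
3. Spread dilutions and wait at least seven days. Fast growers take about two, but any bradyrhizobia will need five or more. Pick several gummy and several compact colonies.
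4. Regrow each, looking for a single morphology and a repeatable fingerprint.
5. Give each line its own bean seedlings and leave some seedlings uninoculated. Nodules from a pure line should yield that type alone. Save lines that make no nodules, as they may be companions.
6. Sequence the 16S rRNA gene and back it up with MALDI-TOF or housekeeping genes. Two strains can share a species name, so compare their fingerprints too. Test surprising nodulators for nodC and nifH.

If the lines breed true and differ genetically, your chapter describes two co-isolated strains, and earlier measurements need repeating on each. "Dimorphic" becomes reasonable if they match genetically, particularly if well-dispersed cells still give both forms. Until then, say that purity is unresolved.

The recipe rests on few cases. Your detergent-free tube will help show whether vortexing alone is enough.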